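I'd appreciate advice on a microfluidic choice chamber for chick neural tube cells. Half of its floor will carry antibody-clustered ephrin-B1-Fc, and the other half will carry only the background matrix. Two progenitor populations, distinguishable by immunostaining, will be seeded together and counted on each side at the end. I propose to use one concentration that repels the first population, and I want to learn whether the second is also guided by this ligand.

Repelling the first population will not tell you whether the concentration suits the second. In mouse forebrain stripe cultures, an EphB1-Fc coating that repels interneurons leaves striatal neurons evenly spread, while a higher coating makes them accumulate. Whether your ligand, cells and chamber behave similarly is not established, so check directly.

Try a dose series in parallel chambers, starting with your planned coating and raising ligand and clustering antibody together. Fivefold more protein, with extra antibody, works in the mouse case but may not suffice in yours. Give every level an Fc-only chamber matched in molarity and antibody. Count each population separately and divide by floor area, since opposite choices can vanish in a total.

If the second population remains even throughout, report no preference at those doses and compare a downstream signal between the two halves before calling it unresponsive. If it gathers, test motility separately before saying it stops. Suspect an artefact wherever controls also shift. If a preference emerges only at a higher coating with even controls, adopt that coating.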